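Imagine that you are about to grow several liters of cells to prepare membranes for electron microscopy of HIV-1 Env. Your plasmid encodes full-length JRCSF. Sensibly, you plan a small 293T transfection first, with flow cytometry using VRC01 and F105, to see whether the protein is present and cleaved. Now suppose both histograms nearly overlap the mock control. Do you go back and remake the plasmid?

Not on that evidence, because good JRCSF looks just like this. On 293T cells it expresses well and behaves as efficiently cleaved, yet VRC01 and b12 hardly stain it. And yes, both neutralize its pseudovirus. Dividing your two background signals won't tell you anything. So stain with 2G12 or PGT121, which bind outside the CD4 binding site, to see how much Env you have. Hold PGT151 up against that marker, and then do the same with F105. Strong PGT151 and weak F105 indirectly support cleavage. If you see that pattern with good expression, start your membrane preparation.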